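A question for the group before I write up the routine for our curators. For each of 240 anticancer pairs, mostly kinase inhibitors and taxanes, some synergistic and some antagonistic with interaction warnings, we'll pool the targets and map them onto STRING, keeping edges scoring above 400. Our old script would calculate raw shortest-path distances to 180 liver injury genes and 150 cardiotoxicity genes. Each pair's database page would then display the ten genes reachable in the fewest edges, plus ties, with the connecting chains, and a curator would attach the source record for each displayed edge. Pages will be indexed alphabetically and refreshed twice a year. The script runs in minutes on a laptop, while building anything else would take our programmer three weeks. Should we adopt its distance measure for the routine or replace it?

The usual objection to raw shortest paths is that they favor well-connected proteins. Kinases are heavily connected, and a pair with many targets will look close to almost any gene set. That would matter if you were ranking pairs by toxicity or separating synergy from antagonism, but your pages are alphabetical and each simply shows which genes lie nearest and by what route. A degree-matched null would tell you whether that closeness is surprising, which the page doesn't claim. Likewise, the unequal lists of 180 and 150 genes would complicate a comparison of liver and heart risk, but you aren't making one.

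Pooling the targets loses which drug contributes what, and the paths have no sign or direction, so they can't explain an interaction warning. However, each chain still starts at a named target, and a different distance on the same network would not supply the missing pharmacology. The 400 cutoff admits medium-confidence associations, including text-mined ones, but the attached source records let readers see what supports each link. That actually favors shortest paths, since they yield explicit edges to document, whereas a diffusion score is spread over many routes.

Ties are the concern I can't dismiss. STRING is dense at this cutoff and distances are small integers, so tenth place could be shared by dozens of genes. The display would still be correct, but the curation across 240 pages could be heavy. How heavy depends on your target lists and on how many edges recur between pairs, and related drugs should share many. The existing script can settle that in minutes, and an overflow would call for a small display change rather than three weeks of programming.

I'm fairly confident you should adopt the existing measure. Before assigning the curation, run all 240 pairs and count the distinct edges, breaking ties by STRING confidence only if the total exceeds what your curators can handle.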